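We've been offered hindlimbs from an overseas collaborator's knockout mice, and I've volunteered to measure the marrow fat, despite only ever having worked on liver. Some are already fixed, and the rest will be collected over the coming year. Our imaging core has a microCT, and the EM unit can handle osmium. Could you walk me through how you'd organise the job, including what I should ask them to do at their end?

I'd use osmium microCT on the tibiae and paraffin histology on the femurs as a cross-check. Unlike liver, bone needs decalcifying, and its fat varies sharply by region, so practise on spare bones first.

1. Agree on the design. Ask for about ten mice per genotype and sex, with age-matched littermate controls collected alongside, coded labels, and records of weight, diet, dates and transport.

2. Send a collection protocol. They should remove skin and muscle, fix intact bones in 10% neutral buffered formalin for 24 to 48 hours, wash, and refrigerate in PBS with 0.02% azide. Specify no ethanol, which bone labs use routinely but which extracts fat.

3. Ask how the existing limbs were stored. Those kept in ethanol or for years are safer for histology, analysed separately.

4. Plan the transport. Tibiae stored for years and flown can rupture proximally and lose marrow, though neither factor is a proven cause. If they can't stain and scan before shipping, test with spare bones, then arrange shipments every month or two, in full, leakproof tubes, cool but unfrozen. Check import paperwork first, and stain promptly with both genotypes in every batch.

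5. Scan before decalcifying, at about 10 µm and 55 to 70 kVp, to get marrow volume and spot cracks or trapped air.

6. Decalcify in 14% EDTA, pH 7.4, for two to three weeks, changing it every two or three days. Confirm by X-ray, since residual mineral mimics osmium.

7. Have the EM unit stain in 1% osmium tetroxide with 2.5% potassium dichromate for 48 hours in the hood, wash thoroughly, and handle the toxic waste. Check pilot bones for unstained cores.

8. Rescan with fixed settings and one threshold. Report fat per marrow volume above and below the tibiofibular junction separately, because abundant, stable distal fat can hide proximal changes. Always inspect the raw slices first, blinded, for a split cortex with missing marrow, since ruptured bones look lean proximally while staining normally distally. Tally ruptures by genotype and use only intact bones for proximal and total fat.

Decalcify the femurs likewise, process overnight, and measure adipocyte number and size on 5 µm H&E sections at three levels.

Histology alone is enough if cell size is your main question. Polyoxometalate contrast CT is better if you need 3D data and immunostaining from the same bone, though it takes more setting up.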